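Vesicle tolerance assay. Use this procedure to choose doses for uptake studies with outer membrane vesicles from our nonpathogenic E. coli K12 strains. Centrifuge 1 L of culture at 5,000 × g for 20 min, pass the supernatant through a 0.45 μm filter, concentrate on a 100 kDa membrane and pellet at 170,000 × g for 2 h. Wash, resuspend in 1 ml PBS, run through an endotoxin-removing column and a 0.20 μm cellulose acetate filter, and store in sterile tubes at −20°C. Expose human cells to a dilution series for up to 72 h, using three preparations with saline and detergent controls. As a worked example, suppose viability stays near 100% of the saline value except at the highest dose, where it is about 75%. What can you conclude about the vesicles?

The vesicles are well tolerated by these cells for up to 72 h at all but the highest dose, where the preparation lowers the viability signal by about a quarter. Provided the detergent control kills the cells and the three preparations agree, run uptake studies at or below the second-highest dose, choosing the lowest that gives a clear signal.

Live bacteria from the producing culture are a very unlikely explanation for the drop. Centrifugation removes most of them, and the remainder, rods roughly 0.5–1 μm wide, would have to cross both a 0.45 μm and a final 0.20 μm sterilizing filter. Any that did grow in the assay would multiply over 72 h, clouding and acidifying the medium and spoiling wells at lower doses too. A modest decline confined to the top dose fits a concentration-dependent effect of the vesicle preparation.

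The 75% reading may reflect slower growth or some cell death. Either could distort uptake measurements, so leave that dose out of the working range.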